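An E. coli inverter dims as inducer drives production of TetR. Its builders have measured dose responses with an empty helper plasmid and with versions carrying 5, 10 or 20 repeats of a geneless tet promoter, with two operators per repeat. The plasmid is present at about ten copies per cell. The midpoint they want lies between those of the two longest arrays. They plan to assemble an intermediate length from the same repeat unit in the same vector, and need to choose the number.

The usual approach is to interpolate on operator count, and its weakness is that it treats every operator as equally potent. That fails when a calibration made with promoters is applied to bare, spaced operators, which take up TetR more effectively. These builders are keeping the repeat unit and vector, so ordinary interpolation is right.

To derive it, let θ(R) be the average occupancy of an added operator when the free TetR level is R. With m repeats, a cell has N = m × 2 × 10 sites, and total TetR is approximately R + Nθ(R). The reporter reaches its midpoint near a particular free level, R₅₀. The inducer must therefore supply a total of R₅₀ + Nθ(R₅₀). Any influence of the surrounding promoter is contained in θ, which is shared by the measured and planned arrays. The midpoint thus follows a single curve in N.

1. Convert the existing constructs to 0, 100, 200 and 400 sites per cell.
2. Fit each response with f(I) = αk + kKⁿ/(Kⁿ + Iⁿ). Here I is the inducer concentration, αk the residual output, k the amplitude, K the midpoint and n the steepness. Leave out K if a response is nearly flat.
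3. Plot K, residual output and fold induction against N, and confirm that performance is acceptable between 200 and 400 sites.
4. Estimate N = 200 + 200 × (target K − K₂₀₀)/(K₄₀₀ − K₂₀₀), or read it from a smooth curve if the plot bends noticeably.
5. Divide N by 20, round to a whole number of repeats, and build that array.
6. Titrate it alongside the empty vector to confirm the midpoint.
7. Verify its length by digest after passaging, and inspect the single-cell distribution for added noise.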